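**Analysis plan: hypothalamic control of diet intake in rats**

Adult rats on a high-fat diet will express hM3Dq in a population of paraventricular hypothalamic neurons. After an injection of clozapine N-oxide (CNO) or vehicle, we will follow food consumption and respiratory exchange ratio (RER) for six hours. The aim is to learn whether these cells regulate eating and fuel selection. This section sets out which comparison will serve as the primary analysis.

The primary comparison will follow a CNO titration measuring energy expenditure and body temperature, with identically dosed receptor-negative rats. In male mice expressing hM3Dq in medial solitary tract nucleus BDNF neurons, doses approaching 1 mg/kg depress both measures, whereas 0.03 mg/kg reduces intake and RER without detectably doing so. In our rats, suppression is a risk that intake and RER alone would miss.

We will compare vehicle against an effective dose that spares expenditure and temperature. Should none qualify, we will report the feeding and RER effects alongside the suppression.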